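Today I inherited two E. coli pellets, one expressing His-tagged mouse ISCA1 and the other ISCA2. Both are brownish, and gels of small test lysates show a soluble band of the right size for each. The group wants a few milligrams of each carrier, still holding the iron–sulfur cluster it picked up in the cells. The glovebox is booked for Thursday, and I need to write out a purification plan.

That booking suits ISCA2, which purifies well without oxygen. ISCA1 can precipitate anaerobically, yet stay soluble in air with close to one transferable [2Fe–2S] cluster per dimer, so I will start it cold on the bench. Labs report mixed results, and the precipitation evidence covers one construct, so I will check by taking half that pellet through the box in identical buffers.

The UV-visible spectra come first. Air can change a cluster's type or its cysteine ligands while leaving the protein loaded, so a good iron number cannot clear the bench sample. If the spectra differ, I default to the box. If they match, I take the route with more soluble cluster, calculated as moles of soluble monomer × occupancy / 2. Occupancy is the smaller of iron and sulfide per monomer.

Should only the bench half survive, I need independent evidence of cluster type, such as whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe cultures. Any later transfer assays go in the box regardless.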